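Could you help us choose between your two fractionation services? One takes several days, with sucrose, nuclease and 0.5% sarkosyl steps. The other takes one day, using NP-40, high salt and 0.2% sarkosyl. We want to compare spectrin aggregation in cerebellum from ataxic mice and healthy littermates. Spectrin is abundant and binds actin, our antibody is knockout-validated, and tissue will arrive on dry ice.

Antibody specificity would be the usual concern, but your knockout validation covers that. What catches my attention is that normal structure could be counted along with the abnormal material. Whenever a measurement takes in both, a small lesion is overstated and its changes are obscured. Calipers do this to mouse cheek tumors, reporting a sizeable growth when they are gripping mostly muscle.

Your equivalent of muscle is spectrin in its normal lattice. The quick service leaves actin in the pellet, so lattice loss in the ataxic mice could pass for reduced aggregation. That needs checking for spectrin, but mild pellets of the actin binder TRIOBP-1 can fall by half where aggregates are more frequent.

Choose the longer service, including its 16-hour digestion in 1 M NaCl and both 0.5% sarkosyl washes. Because it can also remove real aggregates, send pilot cerebellum and a known aggregate-bearing sample. We will adjust the washes until actin is undetectable and the reference aggregate survives, and use those conditions to compare your mice.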